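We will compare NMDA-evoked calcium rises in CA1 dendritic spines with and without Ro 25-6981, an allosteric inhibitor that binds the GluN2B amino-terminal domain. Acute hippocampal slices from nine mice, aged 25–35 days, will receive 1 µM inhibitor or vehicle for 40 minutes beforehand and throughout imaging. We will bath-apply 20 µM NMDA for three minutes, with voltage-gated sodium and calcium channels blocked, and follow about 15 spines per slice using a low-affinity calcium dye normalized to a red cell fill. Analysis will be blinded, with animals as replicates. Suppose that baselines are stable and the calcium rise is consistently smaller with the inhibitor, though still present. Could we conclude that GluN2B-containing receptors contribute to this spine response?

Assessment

Ro 25-6981 has a less familiar effect alongside inhibition: like ifenprodil, it increases apparent agonist affinity and can enhance responses at very low agonist concentrations. With a submaximal dose such as 20 µM NMDA, that might weaken the block. It would complicate an unchanged or larger response, but it cannot explain the smaller one you describe. At worst, you would underestimate the GluN2B contribution.

Compounds in this family can also affect other targets, including voltage-gated channels and, at higher concentrations, GluN2A receptors. At 1 µM, however, Ro 25-6981 is strongly selective for GluN2B over GluN2A. Voltage-gated sodium and calcium channels are already blocked in both groups, leaving little for the drug to remove by that route. Stable baselines also argue against progressive deterioration during imaging.

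Bath NMDA reaches extrasynaptic receptors and dendritic shafts as well as synapses. Over three minutes, it can depolarize cells, relieve magnesium block and recruit calcium from internal stores, and calcium can diffuse from shaft to spine. You therefore cannot locate the relevant receptors or assume that all the calcium passed through them. Yet these events all follow NMDA receptor activation, and your conclusion requires only that GluN2B-containing receptors contribute to the resulting spine signal.

The dye itself buffers calcium and could saturate, but its low affinity limits both problems, and saturation would tend to hide a difference. NMDA can also change spine volume, which the red fill largely corrects for. With blinded analysis and animals as replicates, selective scoring or a few unusual spines are unlikely to explain a consistent reduction.

You could conclude, with good confidence, that GluN2B-containing receptors contribute to the NMDA-evoked calcium rise in these spines. The remaining response is entirely compatible with that reading, because CA1 neurons at this age also have receptors built from GluN1 and GluN2A, which the drug spares, and mixed GluN2A and GluN2B receptors, which it inhibits only partly.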